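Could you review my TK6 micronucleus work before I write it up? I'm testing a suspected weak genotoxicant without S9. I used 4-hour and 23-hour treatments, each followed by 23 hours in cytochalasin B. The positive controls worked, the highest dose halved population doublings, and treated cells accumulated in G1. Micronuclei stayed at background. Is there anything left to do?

Flat counts like yours arise either because a compound is inactive or because treatment ends before its effect develops. Oestradiol can behave the second way despite toxicity and recovery, possibly because stalled cells must divide while still exposed.

Your priority is therefore a 48-hour treatment. Run it beside your existing arms, giving each time-matched controls. Wash out the compound at 48 hours, add 4.5 µg/mL cytochalasin B, and harvest at 71 hours. Dilute as needed to stay under one million cells/mL.

Repeat your range-finding, since longer contact can require over tenfold lower doses. In parallel cultures lacking cytochalasin B, calculate doublings as log2(final count/initial count), allowing for dilutions, and choose a top dose giving half the control value.

A significant, dose-related increase beyond historical limits at acceptable toxicity counts even in this arm alone. Aim for three independent runs, and write "negative without S9" only if every arm is valid and negative. Describe the extension as a precaution, because it exceeds standard timing and rests on limited oestradiol evidence.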